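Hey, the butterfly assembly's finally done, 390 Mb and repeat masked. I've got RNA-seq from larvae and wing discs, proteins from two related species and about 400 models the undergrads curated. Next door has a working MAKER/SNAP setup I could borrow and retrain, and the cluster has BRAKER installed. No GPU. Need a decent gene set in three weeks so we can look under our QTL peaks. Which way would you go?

I'd use BRAKER3 with both the RNA-seq and proteins. It generally beats MAKER/SNAP with less fiddling, needs no GPU and should take a few days on 32 cores.

Make sure the genome is soft-masked, align the reads with HISAT2 using --dta, and add OrthoDB Arthropoda to your two proteomes. Keep the 400 curated models as a test set, and check that protein BUSCO completeness (Lepidoptera) comes within a few points of the assembly's. If it falls short, rerun TSEBRA with looser filtering. I'd only borrow MAKER if BRAKER still won't run after a few days.

Save the last week for checking the QTL intervals by eye against StringTie transcripts and miniprot alignments. BRAKER can miss weakly supported genes and won't annotate noncoding RNAs, which matter at wing pattern loci.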